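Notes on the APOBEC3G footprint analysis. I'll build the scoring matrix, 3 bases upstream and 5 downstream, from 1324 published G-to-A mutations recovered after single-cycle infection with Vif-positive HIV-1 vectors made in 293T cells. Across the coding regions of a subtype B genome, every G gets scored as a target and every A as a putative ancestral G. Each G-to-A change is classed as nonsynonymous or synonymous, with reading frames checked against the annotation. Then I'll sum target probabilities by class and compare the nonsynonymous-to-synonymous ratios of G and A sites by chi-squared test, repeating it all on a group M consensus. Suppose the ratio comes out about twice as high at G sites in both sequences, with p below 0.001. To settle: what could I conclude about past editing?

What does my score actually respond to? It measures resemblance to the contexts of those 1324 mutations, so I need to know what made them. 293T cells express little or no APOBEC3G, and Vif would remove most of any that was present. These must mainly be reverse transcriptase and other background errors, so my matrix describes the wrong process.

Could I get a twofold difference without any editing? G and A occupy different codon positions, and selection preserves Gs whose mutation would alter the protein, while ordinary G-to-A errors accumulate at synonymous sites. That enriches synonymous changes among the As regardless of context, in the direction I expect and plausibly by the whole amount. The small p value only rejects equal ratios, and the group M consensus shares the same code, constraints and ancestry.

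So I could conclude that G and A sites differ in their weighted coding consequences, but nothing for or against past APOBEC3G editing. I should rebuild the matrix from Vif-deficient virus produced with APOBEC3G, checking for its GG-to-AG preference. Then I would ask whether it gives a larger difference than this background matrix, a flat matrix and shuffled matrices, comparing like codon positions.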